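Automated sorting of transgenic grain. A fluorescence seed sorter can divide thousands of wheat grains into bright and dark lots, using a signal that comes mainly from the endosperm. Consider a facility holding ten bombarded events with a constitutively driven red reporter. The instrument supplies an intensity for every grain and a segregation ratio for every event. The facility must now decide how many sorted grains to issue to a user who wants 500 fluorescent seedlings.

The bright lot must first be calibrated against seedlings, separately for every event. However precise the sorter, it reports endosperm expression, and an embryo with the same inserts may remain dark. Neither a constitutive promoter nor a 3:1 sorting ratio rules this out.

Germinate the embryo halves of a numbered sample from both lots, and score the two tissues of each grain. Let a be the number positive in both, and b the number positive in endosperm alone. A lot of N bright grains should yield N × a/(a+b) expressing seedlings, before germination losses. The dark lot reveals the rarer grains that express only in the embryo. When n bright grains give no failures, the 95% upper limit on failure is about 3/n, so supporting a limit of 5% takes 60 grains.

Before calibration, nine seedlings per ten bright grains is a rough budget, although it rests on narrow evidence and may differ for mature grain or other constructs. Occasional events yield none. The facility should therefore maintain several events, and the user should make the final selection on seedlings.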